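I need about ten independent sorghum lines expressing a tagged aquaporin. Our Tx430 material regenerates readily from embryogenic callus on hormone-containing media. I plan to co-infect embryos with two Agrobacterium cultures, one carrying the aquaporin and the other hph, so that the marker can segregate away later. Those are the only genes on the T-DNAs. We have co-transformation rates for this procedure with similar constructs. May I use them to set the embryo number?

The usual approach is to scale up from an established rate, and its weakness is that the rate may not survive a change in a vector's job. In sorghum, a morphogene vector that succeeds alone can fail as a helper for a separately delivered trait. Limited evidence shows this for Axig1:Wus2.

Although you also mix two cultures, neither carries a morphogene. Your media drive regeneration, and your records come from the same procedure. There is no helper to validate, so the ordinary calculation applies.

Divide ten by your rate of independent events carrying both T-DNAs per infected embryo. Allow extra for batch variation, lines that express poorly and insertions too closely linked to separate. Induce callus, select and regenerate as you normally do, keeping track of the source embryo. Confirm both inserts by PCR, count one line per embryo unless you show that the insertions differ, and check aquaporin expression. Then screen progeny for plants that retain the aquaporin and lack hph. Set the embryo number from your records and proceed.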